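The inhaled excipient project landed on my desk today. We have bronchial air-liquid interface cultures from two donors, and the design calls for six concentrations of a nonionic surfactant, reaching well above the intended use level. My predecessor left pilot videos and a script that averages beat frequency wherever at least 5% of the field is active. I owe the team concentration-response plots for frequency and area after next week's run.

My highest concentrations might kill the cultures, and this script could miss that. Dead tissue can still produce flicker that registers as both area and frequency, making a lethal treatment look mild.

So I will judge survival first, using resazurin on every filmed insert. Low viability, supported by high lactate dehydrogenase release, lost barrier or histological cell loss, will exclude an insert from both fits and mark it cytotoxic. No validated cutoff exists, so I will start at half the matched vehicle signal, blank-corrected, and check pilot histology before committing.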